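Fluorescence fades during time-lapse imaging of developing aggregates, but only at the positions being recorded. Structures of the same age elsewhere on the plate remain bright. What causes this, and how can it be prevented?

This is almost certainly photobleaching, since only the illuminated structures fade. The fix is to reduce their total light dose, roughly in this order:

1. Make sure the excitation light is off between frames, including during stage moves, and find and focus your samples in dim brightfield.
2. Take fewer images. Every 2 to 5 minutes is usually enough for morphogenesis, with a few widely spaced z planes, although cell tracking needs shorter intervals.
3. Cut excitation to about a quarter, recovering signal with 2 by 2 binning or a higher numerical aperture objective.
4. Close the field diaphragm to the recorded area so neighboring positions don't get extra exposure.
5. If it still fades, try a more photostable label such as mStayGold, or a spinning disk if you currently use a point scanner.

To check your new settings, record one position normally, another at a fifth of the frequency, and a third only at the start and end. Bleaching follows the number of exposures, so aim for similar final brightness in all three. If images also blur, refocus at the end, because drying agar and rising mounds can move the signal out of focus.

Compare developmental timing too. If recorded aggregates lag behind their neighbors, the light is also harming them, which software bleach correction cannot fix.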